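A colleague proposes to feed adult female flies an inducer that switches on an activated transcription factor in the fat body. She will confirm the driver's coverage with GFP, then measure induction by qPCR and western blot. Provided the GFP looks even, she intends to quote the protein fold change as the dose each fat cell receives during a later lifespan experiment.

The plan needs a stain for the factor itself. In this tissue, even GFP and strong bulk induction of RNA and protein go along with strong nuclear accumulation of activated AOP in only about a quarter of cells. Differences in how cells express the construct or process its protein are the likelier explanation, with an outside chance that the driver fluctuates while persistent GFP smooths over the changes. Her proposed checks would all pass without exposing that pattern.

She should fix several fed and unfed control flies from the blot cohorts, where "fed" means given the inducer. After immunostaining, she should outline every nucleus by DAPI, compare the two sets of intensities, and calculate the proportion responding at a few cutoffs. Should just a quarter respond while the rest stay unchanged, the blot would understate their rise above baseline about fourfold and exaggerate the typical cell's.

I would approve the plan with this addition. Unless the cells shift together, she should quote a tissue average with the proportion responding and the intensity distribution.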